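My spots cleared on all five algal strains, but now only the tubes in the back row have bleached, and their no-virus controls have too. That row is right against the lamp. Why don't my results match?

The back row has most likely bleached from too much light, or heat from the lamp. Because the no-virus controls died too, those tubes tell you nothing about infection. The real mismatch is that the spots cleared while the other tubes stayed green, and I would consider these causes in order.

1. The spots may have cleared without productive infection. Concentrated lysate can kill or inhibit a lawn through carried-over substances or sheer particle numbers, which is worth suspecting when every strain clears. Spot a tenfold dilution series, alongside heated lysate and filtrate from an uninfected culture. Separate plaques at high dilution show replication, whereas clearing that simply fades out suggests it isn't happening.

2. The tubes may need more virus or more time. A spot delivers a large local dose, while dense or stationary liquid cultures can lyse slowly or be overtaken by resistant cells. Keep the green tubes for another week and compare them with their controls by fluorescence or cell counts, since partial lysis is easy to miss by eye.

3. Both results may be right. In Ostreococcus, less susceptible strains can clear on plates yet stay green in liquid, even with plenty of virus and time. The cause is unclear and your algae may differ, so repeat plates and tubes together with the same lysate, starter cultures, light and temperature.

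4. If each strain had its own row, the lamp may have hidden real infection in the strain at the back, so that one needs retesting regardless.

For the repeat, use exponentially growing cultures in triplicate, with about 0.1 and 5 infectious units per cell, or 1% and 10% lysate by volume if you have no titre. Include the virus's usual host, and put each control beside its infected partner. Move the rack back to the light level your stocks grow at, often 50 to 100 µmol photons per square metre per second, and shuffle positions daily. A tube of water with a thermometer in the old back row will show whether heat contributed.

If controls still bleach away from the lamp, check the medium and try fresh stocks for virus carryover. Call a strain susceptible when it gives separate plaques, the virus titre rises or diluted, filtered lysate kills a fresh culture. Report plate and liquid results separately, labelling repeatable disagreements as assay-dependent.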